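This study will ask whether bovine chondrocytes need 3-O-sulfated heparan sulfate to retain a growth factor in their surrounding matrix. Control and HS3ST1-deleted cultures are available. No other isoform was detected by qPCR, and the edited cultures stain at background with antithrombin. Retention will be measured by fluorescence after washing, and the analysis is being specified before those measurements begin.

Heparan sulfate can remain substantially 3-O-sulfated when both transcripts and antithrombin binding are undetectable, because RNA is an indirect measure and antithrombin is selective. More than half may persist. Since support for that figure is limited, depletion will be measured directly.

About four million cells per genotype, with their matrix, will undergo proteolysis, addition of a carbon-13 recovery standard, anion exchange and desalting. We will add carbon-13 standards for several 3-O-sulfated motifs, apply heparin lyases I and II, and then add labeled disaccharides. Products will be derivatized with 2-aminoacridone for LC-MS/MS of disaccharides and the tetrasaccharides that hold many 3-O-sulfates.

Amounts will equal the native-to-standard area ratio times the spike. We will report each species, their sum, recovery, and N-, 2-O- and 6-O-sulfation.

Our primary rule is that conclusions cover only structures shown to disappear. Unchanged retention will leave surviving and unmeasured structures untested. A decrease will be attributed to HS3ST1 products if active enzyme rescues it and inactive enzyme does not. Leftover retention will not be classed as independent of 3-O-sulfation.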